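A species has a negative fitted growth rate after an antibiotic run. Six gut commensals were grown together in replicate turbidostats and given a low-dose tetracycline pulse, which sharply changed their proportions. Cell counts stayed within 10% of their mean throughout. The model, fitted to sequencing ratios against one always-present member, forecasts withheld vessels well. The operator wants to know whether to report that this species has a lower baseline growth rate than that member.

Report the estimate as planned, as a growth difference from the reference species. A negative value means slower fitted baseline growth.

Concern arises when mean-scaled load has a variance of roughly 1 or more, a tentative threshold. Log-ratio and absolute Lotka-Volterra fits can then disagree entirely about growth, despite load multiplying only interactions. Interactions remain fairly comparable, and perturbation effects remain closest.

Here, counts within 10% of their mean cap that variance at about 0.01. Tetracycline changed the composition while the total stayed steady, so no load correction is needed.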